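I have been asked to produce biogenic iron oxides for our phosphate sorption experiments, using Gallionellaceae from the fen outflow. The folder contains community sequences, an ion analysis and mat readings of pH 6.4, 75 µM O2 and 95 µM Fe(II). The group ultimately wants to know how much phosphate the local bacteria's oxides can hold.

The sorption numbers will depend on what I grow, so the culture comes first. Soft agarose would put the growth band well below the fen's oxygen and iron levels. Liquid seems better, but where will the cells end up? Their oxides will drag them down, and on a flat FeS plug they will have almost no oxygen.

I need somewhere else for them to land. I'll cast a plain 0.5% agarose base, tilt the tube 45°, and set 0.5–0.8 mL of FeS in 1.3% agarose along one side. The uncovered base becomes a shelf. Over it goes 4 mL of liquid with the fen's Na, K, Mg, Ca, pH and alkalinity. I'll keep air above it, since oxygen declines with depth.

My targets are 75 µM O2 and 95 µM Fe(II) at that shelf. The design has little history across sites, so I'll monitor blanks for two weeks and vary plug size or depth. Then I'll enrich diluted mat, purify from shelf deposits, and check identity against our sequences before making oxides for sorption.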